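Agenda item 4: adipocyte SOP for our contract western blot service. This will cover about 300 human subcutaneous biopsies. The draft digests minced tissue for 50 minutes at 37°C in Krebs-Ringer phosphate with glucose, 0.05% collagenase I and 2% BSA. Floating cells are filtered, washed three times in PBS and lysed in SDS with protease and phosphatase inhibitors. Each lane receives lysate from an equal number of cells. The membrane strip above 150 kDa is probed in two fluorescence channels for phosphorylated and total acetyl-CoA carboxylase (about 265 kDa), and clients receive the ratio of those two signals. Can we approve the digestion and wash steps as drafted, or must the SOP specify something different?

The reported quantity is phosphorylated over total acetyl-CoA carboxylase, measured in one lane at about 265 kDa. A preparation step needs changing if it distorts that ratio or prevents its measurement.

The most obvious candidate is albumin carryover. The digest contains 20 mg/mL BSA, and adipocytes hold little protein for their volume, so residual albumin can be an appreciable share of the lysate even after three washes. That would inflate a protein assay and distort bands near 66 kDa. Here, however, loading is by cell number and only the strip above 150 kDa is probed, so neither effect reaches the result. Errors in counting, or differences in cell size, change both channels together and cancel within the linear range.

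Proteolysis is the next candidate, since crude collagenase contains other proteases and the target is large. During digestion the target is protected inside intact cells. The washes then dilute the enzymes, and SDS with inhibitors suppresses what remains. Ruptured cells lose their soluble contents to the discarded medium, while stromal and blood cells are largely removed by flotation. Digestion with 0.05% collagenase for 50 minutes is mild, ordinary treatment for subcutaneous tissue.

Finally, phosphorylation can change in living cells, because AMPK responds to energy stress. The digest supplies glucose as fuel and albumin to bind released fatty acids, and flotation washes in PBS are short by comparison. The ratio will describe isolated adipocytes rather than tissue at the instant of excision, but that is inherent in any isolated-cell assay, and all biopsies receive the same treatment. Denaturing lysis with phosphatase inhibitors preserves the state reached.

Approve the digestion and wash steps as drafted. Confidence is high that they are suitable for this ratio measurement, and no additional specification is needed.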